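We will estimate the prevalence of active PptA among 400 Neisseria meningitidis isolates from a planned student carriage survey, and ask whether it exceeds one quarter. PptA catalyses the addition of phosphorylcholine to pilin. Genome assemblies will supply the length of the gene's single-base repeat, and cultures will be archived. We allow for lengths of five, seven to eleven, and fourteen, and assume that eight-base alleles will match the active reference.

Meningococcal PptA is active with an eight-base repeat but adds no detectable phosphorylcholine with eleven, even though both lengths retain the reading frame. Equating an intact frame with activity would therefore overestimate prevalence. We will classify eight as ON and seven, nine, ten and eleven as OFF.

Five and fourteen are in frame but lack established phenotypes, so they will begin as unresolved. A few independent isolates of each will be immunoblotted as denatured protein, avoiding interference from pilin sugars. We will include active and frameshifted controls, confirm pilin, and resequence the assayed cultures.

Calls will require correct control results. Consistent modification will make a length ON. Consistent absence despite pilin will make those isolates OFF, without attributing this to length. Mixed results will remain unresolved and prompt inspection of other pathway genes.

Pending assays, we will first try reporting A/400 to (A + U)/400, where A counts ON isolates and U counts unresolved ones. If the whole range lies on one side of one quarter, we will proceed with that conclusion. Otherwise, we will assay the commonest unresolved length first.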